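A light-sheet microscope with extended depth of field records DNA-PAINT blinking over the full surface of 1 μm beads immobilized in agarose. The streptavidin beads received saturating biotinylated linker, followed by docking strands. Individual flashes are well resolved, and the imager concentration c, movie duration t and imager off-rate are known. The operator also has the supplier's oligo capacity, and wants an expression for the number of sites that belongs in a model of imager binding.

One would first reach for capacity, yet such beads can offer a thousandfold fewer sites, merely hundreds. Evidence is limited to one product, so derive your own count.

Only reachable sites generate flashes. Each binds at rate k_on × c while empty, so brief binding gives n ≈ k_on × c × t visits. Summing over N sites gives E ≈ Nn events. Even at n = 1, about 37% go unvisited while others repeat.

Therefore, merge consecutive detections into events across the bead, simulate E against N including the off-rate, and invert. Carry the assumed origami on-rate into the model.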